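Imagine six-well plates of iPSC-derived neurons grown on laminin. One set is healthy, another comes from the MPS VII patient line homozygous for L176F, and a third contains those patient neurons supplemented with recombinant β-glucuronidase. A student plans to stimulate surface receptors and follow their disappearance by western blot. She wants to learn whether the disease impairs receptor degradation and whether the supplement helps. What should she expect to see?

The customary approach is to add EGF and let EGFR speak for all receptors, which here gives a false all-clear. She should expect normal EGFR loss in all three sets.

A better design follows from what makes a band fade. Ligand must bind, the receptor must enter the cell, and the cell must digest it. A fading band shows that this chain works for one receptor and ligand. Another pair can depend on different binding conditions and a different entry route, so it needs its own measurement.

The coxsackievirus and adenovirus receptor (CAR) supplies that measurement. Stimulation removes more than half of it from healthy neurons, leaves it unchanged in these patient neurons, and removes about the healthy amount after enzyme replacement. Deficient β-glucuronidase activity causes the persistence. The link might be disturbed lipid-raft entry, or stored glycosaminoglycans might obstruct ligand binding.

The procedure follows from this reasoning.

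1. Use differentiated neurons in all three sets. The same patient's progenitors lose both receptors normally.
2. Assign wells to EGF for EGFR, canine adenovirus type 2 fiber knob for CAR, or no ligand.
3. Start with settings that work in progenitors, binding at 200 ng/mL for 15 minutes at 4°C and then changing to fresh medium at 37°C.
4. Collect EGFR samples at 0, 0.5, 4 and 24 hours and CAR samples at 0, 0.5 and 2 hours.
5. Blot, correct for loading, and divide each stimulated signal by its unstimulated counterpart. Revise the timing if healthy neurons show little loss.
6. Since a break anywhere in the chain preserves the band, use surface labeling and a lysosomal inhibitor control to distinguish failed uptake from failed digestion.

By the same logic, even two normal curves would vouch for only two receptors. She should run the pair and read the defect and its correction from CAR.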